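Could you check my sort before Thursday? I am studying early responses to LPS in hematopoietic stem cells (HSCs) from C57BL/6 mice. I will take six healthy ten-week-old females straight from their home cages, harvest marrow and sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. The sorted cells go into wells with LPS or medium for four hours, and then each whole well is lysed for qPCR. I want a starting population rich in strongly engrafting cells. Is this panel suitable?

CD201 on mouse HSCs falls markedly within four hours of an LPS injection, while conventionally gated HSC numbers hold steady. Requiring CD201 therefore loses cells when inflammation comes before staining. Your cells are stained and sorted from unchallenged mice and meet LPS only afterward, so the treatment cannot affect which ones you collect. Go ahead with your panel.

1. Keep the marrow cold, and gate live, single, lineage-negative cells.
2. Take c-Kit⁺ Sca-1⁺ cells, followed by CD48⁻ CD150⁺ cells.
3. Collect the CD201⁺ fraction, placing the boundary with a fluorescence-minus-one control.
4. Rerun a small aliquot to check purity if the yield allows.
5. Divide each mouse's cells, or each independent pool, equally between LPS and medium.
6. Lyse at four hours and analyze the wells as matched pairs.

In resting marrow, CD201 enriches for the better-engrafting HSCs, which is what you want. Because you lyse whole wells, any cell that loses the marker in culture still contributes its RNA. Describe your results as the response of HSCs that were CD201⁺ at isolation.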